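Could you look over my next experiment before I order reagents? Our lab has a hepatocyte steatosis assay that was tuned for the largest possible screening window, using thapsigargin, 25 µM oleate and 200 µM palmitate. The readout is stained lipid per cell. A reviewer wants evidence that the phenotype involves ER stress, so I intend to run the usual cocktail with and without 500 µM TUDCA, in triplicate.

Vary the palmitate, because at 200 µM TUDCA may change nothing even when ER stress contributes. Extra replicates are unlikely to help.

Set up 0, 50, 100 and 200 µM, leaving oleate constant. Give every level its own fatty-acid-only wells (F) beside the thapsigargin wells (S), and run both with and without TUDCA pretreatment. S − F is the lipid that thapsigargin actually adds. Where that gap is clear, divide TUDCA's reduction of S by it to get the fraction rescued. Base your reply mainly on 0 and 50 µM, after piloting those loads in your cells.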